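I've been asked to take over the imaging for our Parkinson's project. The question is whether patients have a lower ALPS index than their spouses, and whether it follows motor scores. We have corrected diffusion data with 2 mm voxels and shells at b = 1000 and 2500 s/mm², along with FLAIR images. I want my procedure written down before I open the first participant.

Normally I would pick the cleanest blue and green patches, but that only tells me which direction dominates. Some fibres could run left to right through the same voxels with little effect on FA. Even a tenth of one region occupied this way could add over 0.1 to the index, enough to rival a disease effect. I can't assume patients and spouses are affected equally, so I need to see the crossings while choosing.

1. I'll fit tensors using the b = 1000 shell and the unweighted images, then map λ2/λ3, the middle eigenvalue divided by the lowest.
2. On a duplicate of each colour FA image, I'll set voxels above 1.8 to black. This is the essential change. Support for that number comes from a single scanner, so I'll pilot it, looking for dark known crossings and intact coherent tracts, before freezing it.
3. Using coded filenames, I'll view both versions and find the slice at the lateral ventricle bodies where the projection and association bands are most distinct.
4. On the darkened version, each band in each hemisphere gets a 2 × 2 voxel region. I'll relocate any that includes black voxels or a FLAIR lesion.
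5. With two shells, I can also inspect fibre orientation distributions for secondary left–right peaks, though this addition is untested.
6. I'll compute ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).
7. In a separate session, I'll place regions using only the ordinary image, and I'll present both analyses.

I expect the adjusted values to be lower and probably tighter. A weaker link with motor scores would suggest a contribution from tract architecture. Still, the mask overlooks small crossing fractions and angles below about 50°. It also selects on something very like ALPS, so it could strip out real perivascular signal. I won't claim to have measured glymphatic function.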